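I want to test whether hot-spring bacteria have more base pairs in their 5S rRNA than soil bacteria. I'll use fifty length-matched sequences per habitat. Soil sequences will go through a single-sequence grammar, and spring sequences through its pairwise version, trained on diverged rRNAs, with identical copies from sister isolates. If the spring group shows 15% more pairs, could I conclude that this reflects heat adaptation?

**Best answer:** One group is being judged by a predictor built for another kind of input, and predictors carry their home population's baseline with them. An antibiotic disc cutoff for staphylococci, for instance, can pass resistant isolates of one species, probably because its clear zones are naturally large.

Your identical copies have unusually high conservation, which the grammar apparently reads as pairing. That could masquerade as adaptation.

So no. In the one model checked, identical partners yield roughly 15–20% more pairs, with flat sensitivity and lower precision. Refold both groups with the single-sequence grammar before comparing habitats. As a control, fold the soil sequences against themselves, which should raise their counts too if your model overcalls.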